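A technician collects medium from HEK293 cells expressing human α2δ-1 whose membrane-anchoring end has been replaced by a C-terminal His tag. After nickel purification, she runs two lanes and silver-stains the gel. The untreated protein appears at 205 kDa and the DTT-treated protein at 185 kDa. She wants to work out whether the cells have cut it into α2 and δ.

Consider what each form predicts. Reduction separates a cleaved molecule's chains, so M(unreduced) − M(reduced) ≈ 11 kDa plus δ's glycans, and the tag leaves. An uncleaved backbone keeps everything attached, so the difference is approximately zero and the tag stays.

Mobility cannot substitute for M, because mostly uncleaved soluble α2δ-1 also runs about 20 kDa lower when reduced, for unknown reasons.

She should therefore measure both masses by MALDI-TOF and blot both lanes for His. Provided reduction is complete, unchanged mass and a tagged main band indicate mostly uncleaved protein.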